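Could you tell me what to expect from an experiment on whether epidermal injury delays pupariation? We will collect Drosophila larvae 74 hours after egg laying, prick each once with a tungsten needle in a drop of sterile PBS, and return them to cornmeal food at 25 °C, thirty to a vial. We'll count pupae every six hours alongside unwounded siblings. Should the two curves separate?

They may, but before interpreting a gap, consider that you are making a hole in a soft container under pressure. Loose contents tend to be driven towards any opening, so a small breach in the wall can become a large injury inside.

A larva is such a container, and at this age, when it is punctured in PBS, gut and fat body regularly burst out. Expect to lose animals, and expect some survivors to have damaged the very organs that feed growth. If they pupariate late, you could credit a signal from the epidermis with a delay caused by a torn gut. A finer needle or a steadier hand can't be relied on to prevent this.

Puncture them under mineral oil, which keeps the organs in. That comes from bench experience, and nobody has established why it works. Put 50 µL of oil on about eight stacked sheets of parafilm, move the rinsed larvae into it, and prick the side of abdominal segment 7 or 8 with a tip of about 1 µm. Leave them in the oil on ice for ten minutes before they go back on food. Give the unwounded siblings the same oil and chilling, so that handling cannot explain a difference in timing, and discard any larva with tissue showing before you start the count.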